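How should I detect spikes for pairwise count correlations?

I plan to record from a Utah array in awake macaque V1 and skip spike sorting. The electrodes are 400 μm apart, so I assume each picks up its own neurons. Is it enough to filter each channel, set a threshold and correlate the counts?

Whiten across channels first, then threshold. Despite that spacing, unwhitened V1 array recordings give many crossings that coincide within ±0.5 ms, and broadly higher count correlations. Whitening largely eliminates the coincidences, with firing rates and waveforms preserved on most channels.

Take your high-passed, median-subtracted voltages X and eigendecompose their channel covariance as EΛEᵀ. Compute W = EΛ^(−1/2)Eᵀ, regularizing eigenvalues near zero. Refit W from X, omitting events that cross 3σ in WX, then threshold the full whitened signal at 6σ. This needs continuous voltage, so set your rig to save it.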